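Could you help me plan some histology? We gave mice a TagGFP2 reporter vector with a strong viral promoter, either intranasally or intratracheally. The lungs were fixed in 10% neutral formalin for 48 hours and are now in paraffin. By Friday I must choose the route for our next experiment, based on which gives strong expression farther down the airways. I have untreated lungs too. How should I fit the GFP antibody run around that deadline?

Start with unstained sections, which could give you an airway map in about an hour. Cells loaded with TagGFP2 or mScarlet can stay visible after your processing. Going straight to antibodies costs two days, and heat retrieval may erase that fluorescence.

1. Cut serial 5 μm sections at comparable levels from both groups and the untreated lungs. Reserve the neighbours.
2. Just melt the wax at about 60°C, then give two 3-minute xylene changes.
3. Pass through 95% ethanol, 75% ethanol and water, for 3 minutes each.
4. Coverslip with aqueous DAPI antifade and image promptly by widefield with FITC filters.
5. Keep one exposure throughout, just below saturation in the brightest cells. Map cell-shaped signal clearly above that of untreated airways.

Leave time to confirm before choosing. Support for this approach is qualitative, and some labs lose even strongly expressed reporters in paraffin. Immunostain an adjacent section for each route, including a known expressing sample. Matching distributions support your map. If antibodies reveal many more cells, or the direct signal is doubtful, decide from stained sections. Never reject a route because its unstained airways look dark.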